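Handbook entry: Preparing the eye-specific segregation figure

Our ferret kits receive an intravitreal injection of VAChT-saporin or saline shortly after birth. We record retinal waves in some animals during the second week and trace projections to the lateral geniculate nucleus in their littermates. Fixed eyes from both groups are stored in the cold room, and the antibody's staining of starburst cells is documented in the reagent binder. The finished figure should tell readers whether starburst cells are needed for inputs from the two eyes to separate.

Establish which retinal cells are missing before you interpret the tracing.

1. Cut vertical sections from eyes fixed at the recording age, matching eccentricity between groups. Each section displays every layer, and one eye supplies several stains.

2. Stain for ChAT to count starburst cells, then for calretinin to count horizontal cells. This second stain matters most. An immunotoxin can remove horizontal cells as thoroughly as its target while most ganglion cells survive and photoreceptors look normal. The binder images cannot exclude this, because they show binding in fixed tissue, whereas death depends on uptake and vulnerability in living cells.

3. Add Brn3a for ganglion cells, whose axons you are tracing, and DAPI to measure retinal thickness.

4. Score each class separately by position and shape. Ferret calretinin labels both horizontal cell types and some ganglion cells, so a pooled total can conceal a loss. Horizontal cells sit at the outer edge of the inner nuclear layer.

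5. Obtain cells per millimeter for each animal, then calculate loss = 1 − (treated density / control density). Compare every class with the starburst value. With three or four animals per group, losing a quarter of a class can miss significance, so a nonsignificant test does not establish sparing.

6. Check unexpected losses with another marker, since weaker expression can resemble death. Calbindin provides this check for A-type horizontal cells.

7. Word the legend to fit the counts. If another class is substantially depleted, or horizontal cells were never counted, describe segregation after immunotoxin treatment and call the starburst contribution unresolved. The figure still shows how projections develop when retinal circuitry is disrupted, but isolating starburst cells takes an independent, more selective manipulation.

Evidence for this collateral loss is limited, and its mechanism is unknown. Repeat these steps whenever the conjugate, age or species changes.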